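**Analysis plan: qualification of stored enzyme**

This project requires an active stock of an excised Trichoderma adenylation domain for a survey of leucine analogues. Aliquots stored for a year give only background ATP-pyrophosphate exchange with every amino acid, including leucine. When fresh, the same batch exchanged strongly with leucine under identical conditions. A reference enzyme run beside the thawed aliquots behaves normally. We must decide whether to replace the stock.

We will interpret the missing signal as lost activity. Silence calls for hydroxylamine trapping when a domain might form its adenylate without detectably reversing the reaction. This batch has already supported exchange with leucine, which excludes that explanation, and the reference enzyme shows that the reagents work.

We will therefore purify fresh protein and repeat exchange on old and new stocks together, subtracting no-enzyme blanks. A stock will qualify if its leucine signal clearly exceeds its no-amino-acid control. The analogue survey will then proceed by exchange.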